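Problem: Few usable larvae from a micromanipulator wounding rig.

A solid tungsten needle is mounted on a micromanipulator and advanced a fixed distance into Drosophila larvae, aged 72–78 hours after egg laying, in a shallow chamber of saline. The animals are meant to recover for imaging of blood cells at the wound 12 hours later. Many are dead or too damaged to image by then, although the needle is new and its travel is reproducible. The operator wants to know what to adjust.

Cause: A larva's body is under pressure, and when it is pierced in saline, gut and fat body are regularly forced through the hole. A sharp tip and precise travel cannot be relied on to stop this. Look for protruding tissue in freshly wounded animals.

Remedy: Change the liquid first.

1. Replace the saline with mineral oil, which helps keep the organs inside. A 50 µL pool on about eight layers of parafilm is a workable stage.
2. Advance the needle into the side of abdominal segment 7 or 8 with the site submerged.
3. Leave the larvae in oil on ice for ten minutes, unwounded controls included. Chilling probably reduces contractions while sealing begins.
4. Discard any with protruding tissue and move the rest to food. Image wounded animals only if they show a melanized clot.

Check: Support for oil comes from bench observation without measured rates, so count extrusions after chilling and survivors the next day on your own rig. If extrusion remains common, inspect oil coverage, then needle depth.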